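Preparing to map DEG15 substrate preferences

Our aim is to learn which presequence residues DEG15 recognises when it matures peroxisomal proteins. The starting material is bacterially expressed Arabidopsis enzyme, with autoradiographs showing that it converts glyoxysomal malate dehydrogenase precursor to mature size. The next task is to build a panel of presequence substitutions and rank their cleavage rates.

1. Qualify the enzyme before building the panel. The malate dehydrogenase junction is so vulnerable that general proteolysis cuts it correctly, so your ranking could reflect susceptibility instead of signal recognition.
2. Translate labelled thiolase and glyoxysomal citrate synthase precursors, because their processing is better evidence of native specificity.
3. Combine 10 µL of each with 10 µL of newly purified enzyme, since stored DEG15 degrades. Incubate at 30°C for three hours and overnight. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA, because calcium favours the processing dimer.
4. Run mature markers, buffer alone and inactive enzyme alongside. Proceed only if both precursors give discrete mature bands that the negative controls lack.
5. Allow for every bacterial batch failing, even with calcium and calmodulin. In that event, move the question into plants, comparing a deg15 knockout with its complemented line, because maturation there does depend on DEG15.

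The evidence comes from one bacterial system without a recombinant positive control. Where available, use plant-derived dimer to verify that your substrates and conditions permit cleavage.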